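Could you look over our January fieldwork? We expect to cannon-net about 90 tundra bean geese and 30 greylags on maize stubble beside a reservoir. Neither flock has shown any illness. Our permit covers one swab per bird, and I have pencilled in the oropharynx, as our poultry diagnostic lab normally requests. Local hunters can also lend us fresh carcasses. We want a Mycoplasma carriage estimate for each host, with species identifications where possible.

Change the sampling site to the cloaca before you print the field sheets. That matters more than any laboratory choice. Your lab's routine suits chickens, but goose mycoplasmas are found chiefly around the cloaca and reproductive tract, in thriving wild flocks as well as on farms. With oropharyngeal samples you might find only a tenth or so of the carriers you could have detected.

**At the net.** Gently pass a sterile synthetic swab 1–2 cm through the vent and roll it on the mucosa, since faeces alone are not the target. Transfer it to PCR-compatible preservative in a cool box, and have it at −20 °C or colder by evening. This is ordinary good practice, with no claim to being optimal.

**With the hunters.** If permitted, take separate cloacal and oropharyngeal swabs from each carcass. Count the birds positive solely at the cloaca and those positive solely at the throat. This check is worthwhile because the evidence is sparse and mostly post-mortem. Ask especially for greylags, for which support is weaker than for bean geese.

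**At the bench.** Screen every extract by genus-specific 16S rRNA PCR, including an internal amplification control to expose faecal inhibition. Test the positives for M. anserisalpingitidis first, followed by M. anseris, M. anatis and M. cloacale. A sizeable minority may match none of these. Send their 16S products for sequencing, as they may represent an unnamed goose Mycoplasma. Also sequence part of rpoB from several M. anserisalpingitidis positives to confirm that assignment.

**In the report.** Divide the number positive by the number tested, keeping the two hosts and the two sites apart. Do not be alarmed if well over half the bean geese are positive, although season and population may shift the figure. Finding DNA does not show that they are sick or infecting other birds.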